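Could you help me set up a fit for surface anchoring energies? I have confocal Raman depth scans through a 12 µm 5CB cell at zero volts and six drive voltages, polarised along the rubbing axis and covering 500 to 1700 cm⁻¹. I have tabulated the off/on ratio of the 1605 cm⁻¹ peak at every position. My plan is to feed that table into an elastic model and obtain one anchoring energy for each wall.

Your ratios arise from two simultaneous changes: molecules turn, and the altered refractive index distorts the focus. The second varies with depth and voltage, so your fit could mistake optics for anchoring.

Rebuild the table first. In each spectrum, divide the 1605 cm⁻¹ intensity S by the 625 cm⁻¹ intensity N, having checked that N is constant under polarisation rotation in an aligned, untwisted cell. Fit R = (S_off/N_off)/(S_on/N_on), propagating the noise in N. Only a difference between walls that persists in R supports different reorientation for the model to explain.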